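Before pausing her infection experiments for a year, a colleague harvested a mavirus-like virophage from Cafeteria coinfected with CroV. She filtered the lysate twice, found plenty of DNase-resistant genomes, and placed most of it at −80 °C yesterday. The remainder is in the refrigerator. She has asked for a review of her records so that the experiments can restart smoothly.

Her frozen tubes hold only free particles, which reportedly lose infectivity on freezing, although supporting measurements are lacking. Genome counts would not reveal that loss. She should promptly add the refrigerated remainder, without CroV, to a host lacking inducible virophages, allow a week for integration, clone by dilution, and cryopreserve qPCR-positive cells. To restart, she should induce a thawed clone with CroV, then amplify the small harvest once in unmodified host, at multiplicities of at most 0.01 for virophage and 0.1 for CroV. One vial should pass this recovery before she stops work.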